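Methods that gather many DNA sequences at once seldom gather them equally, and the result can look whole despite the losses.

Piece together a bacterial genome from short, unpaired fragments, and its length may be nearly right while dozens of transfer RNA genes are missing. They lie in repeats too long for the fragments to bridge, so more fragments don't help.

Clone a collection of very strong promoters, the switches that turn genes on, and you can get a plausible spread of strengths although most variants never formed colonies, possibly because their RNA is toxic. Both outputs reflect the method's preferences as well as the starting material.

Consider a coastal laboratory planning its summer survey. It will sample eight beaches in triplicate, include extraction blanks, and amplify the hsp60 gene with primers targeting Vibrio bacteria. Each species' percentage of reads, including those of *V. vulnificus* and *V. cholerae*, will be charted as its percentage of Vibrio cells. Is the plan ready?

That chart would also show only what a selective step lets through, with amplification in place of assembly or cloning. Since percentages must total one hundred, every poorly recovered species enlarges the others. Neither blanks nor triplicates would reveal it.

Which species benefit is a particular fact about the assay. On evidence from one primer pair, *V. vulnificus* and *V. cholerae* do: a quarter of reads may mean only a tenth of cells. Each carries hsp60 on both chromosomes, a possible contributor alongside primer affinity.

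The plan therefore needs mixtures of counted cells, processed from extraction onward. An even mixture gives each species' ratio of read share to cell share. The laboratory should divide its beach percentages by those ratios, rescale, and test the correction on uneven mixtures. Until then, it should label those two species' shares as probable overestimates.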